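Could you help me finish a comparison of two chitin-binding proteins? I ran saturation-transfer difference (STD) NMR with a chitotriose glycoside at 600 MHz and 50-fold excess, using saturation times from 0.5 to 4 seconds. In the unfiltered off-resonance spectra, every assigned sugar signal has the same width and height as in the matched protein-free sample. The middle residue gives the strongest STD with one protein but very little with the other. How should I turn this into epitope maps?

You can use ordinary percentage maps for both proteins. Weak STD becomes misleading when exchange between free and bound ligand broadens contact protons so severely that they drop out of the spectrum. That calls for a qualitative reading of broadening and STD together. Your signals keep their widths and heights with both proteins, including those of the middle residue, so its weak response is a real measurement.

I would proceed as follows.

1. Process all spectra with the same settings and choose well-resolved reporter protons on each residue. Use the same reporters for both proteins, and avoid assigning an overlapped peak to a single residue.

2. At each saturation time, calculate STD = (I_off − I_on)/I_off. Confirm with the sugar-only sample that your irradiation does not saturate the ligand directly, and account for any protein background under the peaks.

3. Fit each proton's curve to STD(t) = STD_max × [1 − exp(−k_sat × t)]. Its initial slope is STD_max × k_sat. This has the greatest effect on the quality of your maps, because long saturation times favor protons with slow longitudinal relaxation.

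4. Within each protein's dataset, divide all slopes by the largest and multiply by 100. Carry the fitting uncertainties through, and put the values on a drawing of the ligand.

5. Compare the patterns residue by residue. If the middle residue's difference exceeds the uncertainty, report that it receives relatively less saturation from the second protein, consistent with less close contact. Any sharp residue without measurable STD can be labeled "no contact detected."

Each map has its own 100% reference, so the percentages will not tell you which protein binds more tightly. In your methods, state that the ligand line shapes were unchanged by either protein, and then present the two maps side by side.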